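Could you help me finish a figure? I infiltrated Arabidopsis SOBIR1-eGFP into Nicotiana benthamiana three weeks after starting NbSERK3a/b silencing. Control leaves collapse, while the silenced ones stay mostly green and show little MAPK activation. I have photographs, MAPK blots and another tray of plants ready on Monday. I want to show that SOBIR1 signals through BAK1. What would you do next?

Most people would repeat the silencing for better statistics, but replication cannot settle this. BAK1/SERK3 knockdown also lowers SOBIR1 protein, even though kinase-dead SOBIR1 accumulates better than the active form. Your green leaves could reflect too little receptor.

Harvest silenced and control leaves about 40 hours after infiltration with P19, and compare GFP pull-downs from equal total protein. Expect a weaker band after silencing, possibly too weak to assay for phosphorylation.

Leave Monday's tray unsilenced. Combine SOBIR1 separately with GUS, wild-type BAK1 and the untagged dominant negatives BAK1-D416N and BAK1-C408Y, using OD600 0.5 for each construct and 1 for P19. Adjust the inoculum if SOBIR1 levels differ. Stain the immunoprecipitates with Pro-Q Diamond and then Sypro Ruby, including kinase-dead SOBIR1 for background, and calculate:

Relative phosphorylation = 100 × (sample Pro-Q/Sypro) ÷ (GUS control Pro-Q/Sypro).

If the variants give less necrosis and lower values than wild-type BAK1, you can argue that signalling needs functional BAK1, though not that BAK1 phosphorylates SOBIR1 directly. Finish by testing them against the ligand-triggered Cf-4/Avr4 response.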